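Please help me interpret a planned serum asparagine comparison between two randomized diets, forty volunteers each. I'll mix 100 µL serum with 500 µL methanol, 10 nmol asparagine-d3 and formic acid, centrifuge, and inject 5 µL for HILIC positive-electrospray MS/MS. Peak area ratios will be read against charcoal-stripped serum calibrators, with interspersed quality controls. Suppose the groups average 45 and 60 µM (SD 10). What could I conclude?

An asparagine molecule in your sample first waits in clotting blood, where cells and proteases can slightly alter the free amino acid pool. It could be hydrolysed to aspartate, but human serum has negligible asparaginase activity unless someone is receiving the enzyme as a drug. Methanol then precipitates the enzymes, and brief exposure to dilute formic acid is far too mild for appreciable deamidation. Explaining your difference would require a 25% loss in one group alone, which is implausible with similar, routine handling.

At the electrospray source, the molecule competes with residual salts and lipids, and suppression could differ between real and charcoal-stripped serum. By then, though, it has travelled with asparagine-d3 since precipitation. The two should nearly co-elute and be suppressed almost equally, preserving their ratio. Your spike is equivalent to 100 µM in serum, which suits these concentrations. A slight isotope retention shift might leave an error of roughly a few percent, far short of a diet-specific 33% increase.

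You could conclude that the diet averaging 60 µM raises serum asparagine relative to the other by about 15 µM, or one third. The standard error of the difference is about 2.2 µM, giving a 95% confidence interval of roughly 10.5–19.5 µM and P well below 0.001. Randomization supports attributing this to diet assignment under your sampling conditions. It doesn't establish whether intake, synthesis or clearance is responsible, or which group moved from baseline.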